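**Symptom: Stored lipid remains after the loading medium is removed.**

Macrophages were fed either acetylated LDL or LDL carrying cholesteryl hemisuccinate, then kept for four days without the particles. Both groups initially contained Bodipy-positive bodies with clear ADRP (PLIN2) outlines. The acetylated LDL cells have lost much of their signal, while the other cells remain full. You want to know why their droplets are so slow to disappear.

**Likely cause:** The persistent bodies may be endolysosomes. Following hemisuccinate loading, trapped lipid can appear even more completely encircled by ADRP than real droplets do, so the outline cannot identify the compartment.

**Remedy:**

1. Reload for 24 to 48 hours in serum, with acetylated and native LDL controls. Monitor viability, because the hemiester is toxic.
2. Add LAMP-2 to the Bodipy and ADRP stains.
3. Plot intensity across the outlined bodies in individual optical slices, using a ring cutoff that acetylated LDL droplets do not reach.
4. Score any Bodipy core flanked by LAMP-2 peaks as an endolysosome. Accept a droplet only when ADRP is present and a LAMP-2 ring is absent.
5. Express each class as a fraction of the cell's Bodipy volume, keeping double-positive and unresolved bodies separate.

**Confirmation:** Persistence supports trapping, but laboratories disagree about this staining behavior, and it may not apply to your cells. Check by electron microscopy, where loaded endolysosomes have a bilayer around dense contents and droplets have only a monolayer.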